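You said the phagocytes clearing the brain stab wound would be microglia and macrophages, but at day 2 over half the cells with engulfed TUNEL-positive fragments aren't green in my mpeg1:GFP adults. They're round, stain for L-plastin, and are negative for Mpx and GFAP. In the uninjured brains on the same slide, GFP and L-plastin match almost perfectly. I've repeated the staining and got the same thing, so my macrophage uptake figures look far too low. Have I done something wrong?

Probably not. My best bet is that these are macrophages or microglia with little or no GFP, and I should have warned you that mpeg1:GFP may not mark them all after injury. An mpeg1 reporter can match L-plastin in healthy retina yet miss many apparent macrophages in the first days after a lesion, and the same may apply in brain, though that needs checking. Your uninjured brains argue against a staining failure, and the markers argue against neutrophils and radial glia. Newly recruited monocytes may not have accumulated GFP yet, or activated residents may have turned the reporter down. Other leukocytes are possible, since L-plastin doesn't establish macrophage identity, but lymphocytes are unlikely to account for so much engulfment.

The quickest check is an anti-GFP antibody on spare sections, detected in far red if that channel is free, with a non-transgenic injured brain to set background. If the cells appear, they were simply dim. If you already use anti-GFP, or they stay negative, do HCR or another in situ for mpeg1.1 alongside mfap4 or csf1ra. Endogenous mpeg1.1 without GFP means the transgene is under-reporting, while the other markers alone suggest macrophages with mpeg1.1 low or off. Staining with 4C4, or probing for p2ry12 or apoeb, can support a microglial identity, although activation can lower these markers, so a negative won't prove a blood origin.

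Also check in confocal stacks that the fragments lie inside a cell with its own intact, TUNEL-negative nucleus. A dying macrophage could round up, lose GFP and look like a phagocyte. On a neighbouring H&E section, irregular outlines, vacuoles and ingested debris would support macrophage identity. If the cells have healthy nuclei but no macrophage markers, I'd sort the wound leukocytes for expression profiling before naming them.

Your present figures measure uptake by GFP-positive cells, so keep them under that label. Rescore the existing images with L-plastin-positive, Mpx-negative cells as the phagocyte population, reporting the GFP-positive and GFP-negative shares separately for each fish. Adding days 1, 4, 7 and 14 would show whether the negative population is transient, which could be a finding in its own right.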